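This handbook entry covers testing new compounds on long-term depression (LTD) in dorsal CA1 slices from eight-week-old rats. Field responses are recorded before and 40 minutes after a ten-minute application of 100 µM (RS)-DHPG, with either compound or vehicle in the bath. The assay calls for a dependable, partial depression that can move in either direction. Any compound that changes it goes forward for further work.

Measuring the largest possible LTD would take about 1 mM, checked at 3 mM, because 100 µM gives only around half the maximum. This assay needs a partial response, so the usual concentration is right.

1. Apply 100 µM for ten minutes, since this leaves room for both enhancement and inhibition.
2. Interleave compound and vehicle slices from the same dorsoventral level, because position affects LTD.
3. Compare depression at 40 minutes, so that washout time is matched.
4. Report changes as effects on LTD at 100 µM, since that is the condition tested.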